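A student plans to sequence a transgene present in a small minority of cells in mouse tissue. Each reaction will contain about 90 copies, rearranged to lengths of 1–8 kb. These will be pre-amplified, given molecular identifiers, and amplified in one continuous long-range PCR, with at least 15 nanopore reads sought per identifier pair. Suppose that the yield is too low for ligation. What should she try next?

Nanopore errors need not trouble her, since a consensus of 15 reads corrects nearly all of them.

The difficulty is that she needs more amplification of templates that compete unequally. Whenever an estimated advantage is compounded, every added step seems to make disaster more certain, although the estimate may not hold once the process is broken into stages. She could thus conclude that more PCR must erase the 8 kb forms, and either give them up or lose material in separating them.

With rare proviruses in human DNA, four purified rounds of ten cycles supply a ligation library and still retain 0.7–10 kb products. Replacing reagents and removing primer artifacts probably explains this. The same may hold in mouse DNA, but it needs a pilot. She should amplify a whole tagged reaction for ten cycles, with ten-minute extensions at 65°C, clean with 1.0× beads, and transfer 10 µl of a 30 µl eluate into fresh mix, for four rounds in all. If it works, deduplicated lengths should resemble those from a small limiting-dilution set. Only a real shortage of long products would call for fractionation.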